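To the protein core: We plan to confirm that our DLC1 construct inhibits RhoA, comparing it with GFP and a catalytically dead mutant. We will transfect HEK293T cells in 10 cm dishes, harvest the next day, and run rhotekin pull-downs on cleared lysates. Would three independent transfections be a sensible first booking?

Yes, provided that the assay can see the effect, since repeats won't rescue one that can't. A lysate blends all of a cell's compartments, and a change restricted to one can disappear among the others. That happens in primary endothelium, where DLC1 blocks thrombin-induced Rho activation at the basal membrane while total RhoA-GTP holds up. There, one needs to image that membrane with an active-Rho sensor.

Such masking requires most of the measured RhoA to escape inhibition. You are using HEK293T cells, in which DLC1 lowers the total enough for pull-downs to detect it, so your method suits your question.

Book three sessions, with all three constructs processed together in each. Lyse cold, add the beads promptly, and save some input. Divide bound RhoA by total RhoA, and compare constructs within each session. Active DLC1 should give the lowest ratio.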